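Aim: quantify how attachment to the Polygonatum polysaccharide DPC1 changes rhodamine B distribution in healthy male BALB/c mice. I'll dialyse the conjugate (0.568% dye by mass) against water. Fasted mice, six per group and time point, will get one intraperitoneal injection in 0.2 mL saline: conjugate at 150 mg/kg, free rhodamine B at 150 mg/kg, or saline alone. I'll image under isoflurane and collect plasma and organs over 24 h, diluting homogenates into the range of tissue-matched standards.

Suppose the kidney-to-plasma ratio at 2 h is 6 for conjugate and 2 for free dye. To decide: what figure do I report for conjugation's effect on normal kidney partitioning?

The obvious reading is 6/2, a threefold increase in kidney-to-plasma ratio on conjugation. That requires both groups to have normally functioning kidneys and comparable dye exposure.

Could the dye itself injure the animals? The conjugate delivers 150 × 0.00568, or about 0.85 mg/kg of rhodamine B, which is unlikely to do harm. The free-dye group receives 150 mg/kg, about 176 times as much. That is roughly in the acutely lethal range for intraperitoneal rhodamine B in mice. This lipophilic dye accumulates in mitochondria and impairs respiration, so systemic toxicity, altered renal perfusion and tubular dysfunction are credible within 2 h, and some animals may die.

Even without injury, that dose could saturate plasma binding, tissue uptake and elimination. Dividing by plasma concentration only corrects for dose when kinetics are linear, and these effects could push the ratio either way. Diluting homogenates fixes the assay range but cannot undo what happened in the animal, and the saline group offers no correction.

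The threefold figure therefore cannot be reported as the effect of conjugation on normal partitioning. The ratio of 6 can stand as a description of conjugate-derived label, but the ratio of 2 comes from an overdose.

Decision: change the free-dye dose to about 0.85 mg/kg before starting, check creatinine and kidney histology against saline controls, and report the ratio of ratios from that dye-matched comparison, with its confidence interval.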